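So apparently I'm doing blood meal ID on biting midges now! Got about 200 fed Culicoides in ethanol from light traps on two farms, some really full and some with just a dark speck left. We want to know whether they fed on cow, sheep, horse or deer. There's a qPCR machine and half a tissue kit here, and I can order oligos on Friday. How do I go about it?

I'd extract each midge individually and run four species-specific qPCRs against mitochondrial cytochrome b or COI. With only four hosts, that's cheap and picks up mixed meals. For Friday, choose published assays with short products, ideally under 150 bp, since digestion fragments the DNA. Check that the deer assay covers your local species, as a red deer assay may miss roe. Order a universal vertebrate pair validated on blood meals too, and count your columns, because you'll need about 220 with blanks.

Identify and photograph the midges first, and score how much blood remains. Remove each abdomen with clean needles, keeping the rest in ethanol as a voucher. Let the ethanol evaporate, crush the abdomen in lysis buffer with proteinase K, digest at 56 °C for a few hours or overnight, and elute in 30 to 50 µl. Include a blank in each batch. If you can't buy more columns, use Chelex for the full midges and save the kit for the specks.

SYBR singleplexes with melt curves are the cheapest option. Start with 2 µl of DNA in 10 to 20 µl, 300 nM primers and 40 cycles at the published annealing temperature. A probe multiplex costs more upfront but is better if this becomes routine. Test every assay against diluted DNA from all four hosts, human DNA and an unfed midge. Butcher's meat and plucked horse hair make handy controls, but extract them well away from your samples.

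Try 20 midges covering the range of fullness first. Most full ones should work, while many specks will fail because the meal is largely digested within two or three days. Repeat anything later than about Cq 35, especially apparent mixed meals. For negatives, run the universal PCR and Sanger sequence any product, which can reveal birds or other unexpected hosts, though human hits may be contamination. Report the remainder as unidentified, and sequence a few positives per host to confirm specificity.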